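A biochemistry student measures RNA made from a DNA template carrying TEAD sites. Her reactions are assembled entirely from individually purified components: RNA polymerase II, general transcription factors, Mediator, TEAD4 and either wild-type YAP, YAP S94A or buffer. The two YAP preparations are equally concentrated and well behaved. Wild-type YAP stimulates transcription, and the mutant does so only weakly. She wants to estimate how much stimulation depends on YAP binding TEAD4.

Start by listing the routes from YAP to the template. A mutation's effect reflects every route it damages. In cells, S94A can impair association with both TEAD and serum response factor, so the lost activity cannot be assigned to TEAD without depleting TEAD itself. A nuclear extract could carry the same ambiguity.

These tubes have a defined composition, however, and TEAD4 is the only partner supplied for that surface. The ordinary mutant comparison therefore applies.

Let b be the RNA yield with buffer, a the stimulation that survives the mutation, and t the stimulation lost when TEAD4 binding is disrupted. Wild-type YAP yields W = b + a + t, and S94A yields M = b + a. Subtracting gives t = W − M, while total stimulation is W − b. The fraction she wants is

f = (W − M) / (W − b).

She should calculate f for independent reaction sets within the assay's linear range. A value near one means nearly all stimulation in this system needs the interaction. Any residual binding by S94A would make f an underestimate.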